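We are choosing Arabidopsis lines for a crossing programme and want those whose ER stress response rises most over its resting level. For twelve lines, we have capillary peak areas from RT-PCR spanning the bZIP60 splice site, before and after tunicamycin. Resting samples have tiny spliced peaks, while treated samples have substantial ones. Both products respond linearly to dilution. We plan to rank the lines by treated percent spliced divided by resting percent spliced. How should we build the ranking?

The ranking hinges on its tiny denominator, so consider what produces it. Let p be the true spliced fraction. During PCR, a fraction b of the unspliced signal appears at the spliced size, probably because of the double hairpin. With molar signals S and U, the observed fraction is:

f = S / (S + U) = p + b(1 − p).

Rearranging gives p = (f − b) / (1 − b).

Genomic DNA has p = 0, so its observed fraction measures b. Amplify replicates alongside the samples, with matched unspliced input and identical conditions, and load them on the same run. Blanks lack this template and cannot substitute. Split any slower heteroduplex peak equally between S and U.

After strong induction the correction is minor. At rest, b may account for all of f, so uncorrected fold changes may merely divide by an artifact.

Calculate p(treated) / p(resting) only where resting f exceeds the genomic mean by three standard deviations. Otherwise, report no resting splicing detected above background and give no fold estimate. If any lines fall there, rank all twelve by p(treated) − p(resting) instead.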